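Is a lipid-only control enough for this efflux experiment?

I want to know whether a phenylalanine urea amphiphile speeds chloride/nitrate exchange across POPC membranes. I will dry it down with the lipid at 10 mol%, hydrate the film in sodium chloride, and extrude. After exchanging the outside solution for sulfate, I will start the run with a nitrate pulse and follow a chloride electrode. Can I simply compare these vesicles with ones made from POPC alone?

Efflux traces usually come from adding a transporter stock to finished vesicles. Dosed that way, salts like yours work from DMSO but reportedly not from plain water. Experience varies by lab, so people adding stocks should compare solvents and repeat aqueous negatives from DMSO.

Your compound goes into the lipid film, which leaves no delivery solvent to compare. Prepare both films identically, normalise each trace to detergent lysis, and state that the 10 mol% loading refers to the film. Go ahead with your lipid-only control.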